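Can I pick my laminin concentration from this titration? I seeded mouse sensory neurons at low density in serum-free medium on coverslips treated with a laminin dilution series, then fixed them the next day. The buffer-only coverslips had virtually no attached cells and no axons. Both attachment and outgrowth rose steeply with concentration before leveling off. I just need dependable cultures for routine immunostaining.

Rejecting this curve as background growth would waste a good titration. That worry applies when glass alone supports cells, apparently through proteins they shed, and so obscures the coating's contribution. Measuring density dependence then requires a PEG-passivated surface with oriented protein on spaced anchors.

Your buffer-only coverslips were empty after the full culture period, so laminin accounts for the growth. Take a concentration just inside the plateau and coat normally. Reports of growth on plain glass are inconsistent, so recheck an uncoated coverslip whenever your cells or glass change.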